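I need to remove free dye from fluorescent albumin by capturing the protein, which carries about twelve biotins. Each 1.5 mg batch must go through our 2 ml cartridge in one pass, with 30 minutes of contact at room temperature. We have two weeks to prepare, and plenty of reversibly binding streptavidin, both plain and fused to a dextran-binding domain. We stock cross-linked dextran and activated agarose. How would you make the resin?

Start from the fact that the space is fixed, while one way of filling it adds a substantial foot to every capture molecule. A foot holds the molecule upright with its sites exposed, but it probably also claims more of the surface. A modest gain in the work done by each molecule can then be swamped by a large fall in their number.

In your case the foot is the dextran-binding domain. A cartridge saturated with that fusion would retain about 1 mg, so roughly a third of each batch would go to waste with the dye.

I would use ordinary amine coupling, which binds about twice as much per ml. The figure to compare is ligand density multiplied by targets per ligand. Allow 5 nmol/ml and 1.5 albumins per tetramer for the fusion, and 15 nmol/ml and one albumin for coupled agarose. For a 66 kDa protein, those come to about 0.5 and 1 mg/ml.

Couple 2 mg of plain streptavidin to 2 ml of agarose, since sparser coupling could lose the advantage. Loading to 80% allows about 1.6 mg. As your albumin also carries dye, overload the cartridge once for 30 minutes, and measure flow-through, washes and eluate before committing a batch.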